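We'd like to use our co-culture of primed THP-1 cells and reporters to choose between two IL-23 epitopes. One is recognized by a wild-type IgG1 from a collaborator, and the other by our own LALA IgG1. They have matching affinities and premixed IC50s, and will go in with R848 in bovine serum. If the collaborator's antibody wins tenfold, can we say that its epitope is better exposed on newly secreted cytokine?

Most reviewers would first suspect tighter binding, which your matched affinities rule out.

But your blockers also differ in whether they can station themselves where the target emerges. Continuous release near responding cells probably makes neutralization harder, so position can matter in a way that premixing never reveals. The collaborator's antibody can bind CD64 on the producers and yours cannot, so you could abandon an equally good epitope.

The Fc difference alone predicts your supposed result. In this system wild-type IgG1 roughly retains its soluble IC50, with anchoring apparently offsetting the tougher conditions, while a silenced antibody's rises about tenfold. Make both clones with both Fcs. Titrate all four from 100 nM in twelve threefold dilutions, in co-culture and after premixing with conditioned medium. Credit the epitope only if its advantage persists between antibodies that carry the same Fc.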